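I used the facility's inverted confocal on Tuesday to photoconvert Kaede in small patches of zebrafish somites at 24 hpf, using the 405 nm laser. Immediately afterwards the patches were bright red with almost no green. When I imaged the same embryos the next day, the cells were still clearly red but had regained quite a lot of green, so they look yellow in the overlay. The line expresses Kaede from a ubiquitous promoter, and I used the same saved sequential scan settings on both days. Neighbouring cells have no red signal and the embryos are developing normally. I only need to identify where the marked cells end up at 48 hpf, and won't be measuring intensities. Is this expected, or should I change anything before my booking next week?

Yes, this is expected, and your protocol is fine as it is. The 405 nm light permanently converts the Kaede present at that moment, but the ubiquitous promoter keeps driving production of new, green protein. Your marked cells therefore contain old red and new green Kaede and look yellow, while their neighbours have only green.

At 48 hpf, identify the cells from the red channel alone, ideally in greyscale, and use green just for anatomy. Red gradually weakens through division, growth and turnover, but your next-day images already show that it lasts about as long as you need. Since you aren't measuring intensities, you can raise the red gain if necessary, using an unconverted region to judge background. For figures, magenta and green will show the patch more clearly than red and green.

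Keep the sequential scan, and take a quick stack straight after conversion, noting the somite number, so that each embryo has its own starting map. House them in separate wells in the dark, and avoid the DAPI filter when finding them again, since it can convert more Kaede.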